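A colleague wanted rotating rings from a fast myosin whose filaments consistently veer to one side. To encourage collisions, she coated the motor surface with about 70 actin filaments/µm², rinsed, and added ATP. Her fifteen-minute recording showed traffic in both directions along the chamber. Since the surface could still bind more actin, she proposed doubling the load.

She should go the other way. Ring formation falls off well before a surface is full. Filaments have to turn out of the streams that perfusion lays down, and having more neighbours appears to keep them there. I would repeat the assay near 15 filaments/µm², around the onset of collective movement, verifying this as tracer count divided by both area and labelled fraction. She can then look for stable rings after ten minutes and adjust for her motor. Waiting at the present load would probably yield only scattered, late rings.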